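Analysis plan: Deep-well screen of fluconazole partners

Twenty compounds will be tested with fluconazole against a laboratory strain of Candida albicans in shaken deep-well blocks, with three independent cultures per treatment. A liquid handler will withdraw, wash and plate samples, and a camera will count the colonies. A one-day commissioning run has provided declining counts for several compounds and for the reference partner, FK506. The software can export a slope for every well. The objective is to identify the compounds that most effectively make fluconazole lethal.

The natural first analysis is to sort the exported slopes relative to FK506. We will not select compounds that way, because an initial decline does not show whether survivors recover. Cultures given fluconazole with FK506 or cyclosporin A can fall steeply and then proliferate by the third day. Automated counting does not change this, and beating a reference that has regrown does not demonstrate strong killing.

The primary outcome will be net kill, log₁₀(N₀) − log₁₀(N₇₂), where N is colony-forming units per ml at the stated hour. Compounds will be ordered on its replicate mean, with three logs considered fungicidal.

Before screening, we will read the fluconazole minimum inhibitory concentration at 24 and 72 h. An increase exceeding twofold will indicate tolerance, without which the screen may be uninformative.

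Wells will start near 10⁵ cells/ml. Each block will carry untreated and single-drug controls, with fluconazole plus brefeldin A as a reference for sustained killing. The handler will sample every well at 0, 24, 48 and 72 h, regardless of earlier empty plates. Washed samples will go onto drug-free agar as 100 µl undiluted and as a broad dilution series, covering both 10 cells/ml and heavy regrowth.

Secondary outcomes will be 24 h kill and rebound, log₁₀(N₇₂) − log₁₀(lowest N), interpreted against replicate scatter. Treatments ending below detection will share a rank, pending larger plated volumes or lower partner doses. We will extend sampling if the order remains unsettled.

Leaders will proceed to a 72 h dose matrix. From each resuspended well, 2 µl will be spotted onto drug-free agar and read after 24–48 h, recognising that rare survivors can be missed.

Regrowth has been characterised under few conditions, so the FK506 wells will show whether it occurs in these blocks. We will make no claim of sterility or activity in animals.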